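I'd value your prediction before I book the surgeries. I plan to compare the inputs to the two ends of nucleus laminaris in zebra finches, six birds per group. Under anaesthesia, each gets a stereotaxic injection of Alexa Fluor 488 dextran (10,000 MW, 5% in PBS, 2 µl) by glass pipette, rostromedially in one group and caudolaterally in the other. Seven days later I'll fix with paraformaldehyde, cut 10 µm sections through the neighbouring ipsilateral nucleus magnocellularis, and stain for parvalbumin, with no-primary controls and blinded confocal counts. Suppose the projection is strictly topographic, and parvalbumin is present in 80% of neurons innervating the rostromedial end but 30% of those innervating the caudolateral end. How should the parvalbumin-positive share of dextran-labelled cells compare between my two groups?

Strict topography suggests 80% versus 30%, provided each injection stays at its own end. But could 2 µl stay put? That's 2 cubic millimetres, a sphere roughly 1.6 mm across before any diffusion. A finch's laminaris is only around a millimetre long, with magnocellularis a few hundred micrometres away. Either injection would flood both ends and probably magnocellularis itself, labelling neurons regardless of where they project. Blinding and antibody controls can't correct that.

So I expect similar shares in both groups, near the overall average, roughly 55% if the two populations contribute equally. Before booking, pilot iontophoresis or injections of a few nanolitres, and confirm that the deposits stay confined.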